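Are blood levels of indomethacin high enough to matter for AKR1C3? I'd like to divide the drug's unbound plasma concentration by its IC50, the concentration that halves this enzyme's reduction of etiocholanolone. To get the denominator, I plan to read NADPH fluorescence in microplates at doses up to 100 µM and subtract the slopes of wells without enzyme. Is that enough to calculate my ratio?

Best answer: That plate will leave you without a denominator. In this very reaction, some enzyme-free wells fade faster than those with enzyme, particularly at high indomethacin, so corrected rates go negative and no IC50 emerges. This happens even though the drug-free assay gives a Michaelis constant.

Quantify the product, 5β-androstane-3α,17β-diol, by gas chromatography–mass spectrometry instead. Include blanks, stop while formation is linear, and express each dose as a percentage of a solvent-matched uninhibited control. Fit against log concentration, and put that IC50 into your ratio.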